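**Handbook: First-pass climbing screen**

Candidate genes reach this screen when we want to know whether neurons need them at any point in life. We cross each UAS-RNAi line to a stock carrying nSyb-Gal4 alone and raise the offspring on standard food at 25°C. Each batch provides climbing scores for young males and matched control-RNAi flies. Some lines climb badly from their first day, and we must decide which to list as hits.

The driver stock carries no repressor, so knockdown is meant to include development. Poor day-1 climbing signals unwanted leak when trimethoprim and Gal80-DD are supposed to postpone RNAi, a design that needs 18°C rearing. Nothing is being postponed here.

1. Keep the crosses at 25°C, because cooling could weaken knockdown and hide hits.
2. Compare at least five cohorts of 10–15 males per genotype, because cohorts are the replicates.
3. Count reproducible deficits, including immediate ones, because a requirement at any stage qualifies.
4. Confirm with an independent hairpin to guard against off-target effects.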